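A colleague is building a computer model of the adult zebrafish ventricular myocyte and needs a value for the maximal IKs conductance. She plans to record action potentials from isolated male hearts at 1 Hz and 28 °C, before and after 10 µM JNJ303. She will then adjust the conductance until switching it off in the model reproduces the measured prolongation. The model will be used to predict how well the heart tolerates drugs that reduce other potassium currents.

Fitted this way, the model could give IKs another current's role and carry that error into every prediction. JNJ303 at 10 µM prolongs zebrafish action potentials but scarcely blocks expressed zebrafish Kv7.1/KCNE1.

Why it prolongs them is unsettled. An unidentified second target is the better bet, though native channels poor in KCNE1 might be more sensitive. Neither explanation justifies equating the response with complete IKs block, so the advice is the same.

She should apply 10 µM E4031 for 30 minutes to block IKr, take a new baseline, and add 100 µM chromanol 293B with E4031 maintained. She should record at 10, 20 and 30 minutes, alongside hearts given each drug alone. The signs to seek are greater percentage prolongation at 80% repolarization under E4031, a delay mainly between 25% and 80% repolarization, and block of expressed zebrafish channels at that concentration. The expected rough doubling is not statistically secure, so it should not become a fitting target.

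If all three agree, she should fit her chromanol data, allowing for incomplete block. Otherwise, she should run the model across a range of conductances.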